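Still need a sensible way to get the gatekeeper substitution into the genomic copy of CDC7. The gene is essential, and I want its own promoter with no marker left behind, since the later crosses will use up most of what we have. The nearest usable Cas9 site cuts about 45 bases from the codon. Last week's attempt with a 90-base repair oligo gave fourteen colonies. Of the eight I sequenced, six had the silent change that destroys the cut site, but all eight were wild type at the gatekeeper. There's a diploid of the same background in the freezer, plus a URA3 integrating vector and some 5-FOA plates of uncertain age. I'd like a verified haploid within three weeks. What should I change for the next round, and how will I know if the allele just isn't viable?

Most likely, repair is fixing the cut site without reaching the codon. A 90-base oligo spanning changes 45 bases apart leaves little homology outside them, so your result says nothing yet about viability.

I would keep the guide and change three things:

- Use a 300 to 500 bp double-stranded synthetic donor with at least 100 bp beyond each edit, at about 1 µg per transformation.
- Add silent changes every 6 to 9 bases between the cut and the codon, which discourages repair from switching back to the genome early. Include a diagnostic restriction site at or beside the gatekeeper.
- Transform the haploid and diploid in parallel. Cas9 will often edit both copies, so for the diploid mix in an equal amount of donor carrying only the silent changes, and screen for gatekeeper heterozygotes.

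Screen about 24 colonies each by PCR and digestion, using primers outside the donor. Sequence the whole gene in positives and lose the Cas9 plasmid. That should take about two weeks for the haploid.

For viability, sporulate a heterozygote and dissect about 20 tetrads. Two live spores per tetrad, all with the wild-type gatekeeper, indicate lethality, particularly if a CDC7 plasmid rescues the others. Recovering mutant spores gives you your haploid, though sporulation makes three weeks tight. Germinate at 25°C, then test at 30°C and 37°C, since gatekeeper mutants can be temperature sensitive. If glycine fails, try alanine, and check your design against the published, viable cdc7-as3 allele, which has a second substitution.

Your fallback is pop-in/pop-out with the URA3 vector, which also leaves no marker. Order the mutant fragment now with about 500 bp on each side, linearize within the insert, and screen plenty of pop-outs because many revert to wild type. Test the old 5-FOA plates this week with known Ura+ and Ura- strains, and pour fresh ones unless only the Ura- strain grows.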